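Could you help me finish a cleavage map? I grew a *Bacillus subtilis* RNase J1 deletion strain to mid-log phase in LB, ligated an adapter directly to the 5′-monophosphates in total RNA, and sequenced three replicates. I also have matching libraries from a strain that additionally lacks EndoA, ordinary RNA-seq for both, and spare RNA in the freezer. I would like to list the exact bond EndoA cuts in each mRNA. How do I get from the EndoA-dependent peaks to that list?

Expect each cut to lie 2 nt upstream of where its first clear peak suggests. EndoA leaves a 5′-hydroxyl, which your adapter cannot join. In cells lacking RNase J1, an unidentified activity removes two nucleotides and exposes a monophosphate. If the first nucleotide after the cut is +1, you will see almost nothing there and a peak at +3.

1. Keep peaks that disappear without EndoA after normalizing to local RNA abundance.
2. Inspect clusters before merging them, since repeated trimming can give one cut several peaks. Move 2 nt upstream from the first peak for a provisional +1, and look for the EndoA recognition motif.
3. Locate the original ends in your spare RNA by end-enriched sequencing with cDNA circularization, which ignores phosphorylation state. Kinase treatment before ligation should also recover +1.
4. Map the upstream fragments' 3′ ends in a strain lacking the four known 3′ exonucleases, dephosphorylating before ligation.

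Report the bond where the 3′ end abuts the original 5′ end. The shift holds at many EndoA sites, but label unchecked positions as inferred.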